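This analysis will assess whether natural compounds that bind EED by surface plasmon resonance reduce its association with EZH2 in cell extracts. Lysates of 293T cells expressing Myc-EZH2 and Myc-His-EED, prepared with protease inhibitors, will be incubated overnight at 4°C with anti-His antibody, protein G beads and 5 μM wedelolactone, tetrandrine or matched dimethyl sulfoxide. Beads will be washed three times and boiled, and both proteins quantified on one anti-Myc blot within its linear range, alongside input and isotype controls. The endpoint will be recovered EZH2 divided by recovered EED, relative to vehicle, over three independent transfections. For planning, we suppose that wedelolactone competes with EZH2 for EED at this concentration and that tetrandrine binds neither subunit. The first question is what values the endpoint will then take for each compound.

The main thing to consider is that EZH2 and EED are already associated when you add compound, so a competitor needs complexes to dissociate before it can prevent rebinding. Over roughly 16 hours, complexes with a four-hour half-life would exchange about 94%, and those with a one-day half-life about 37%. Only a half-life of several days would hide competition almost entirely. A stable fraction assembled with endogenous SUZ12 could leave a floor, but overexpressed subunits probably exceed that partner, and overnight incubation gives them a reasonable opportunity to exchange. Washing out compound should not restore the signal, because released EZH2 is washed away too.

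Tagged EED also runs near the antibody heavy chain, at about 50 to 55 kDa. If your secondary detects that chain, it will inflate the denominator. With equal antibody and similar EED recovery, this largely cancels on normalising to vehicle. Your isotype lane will reveal it, and a light-chain-specific secondary would avoid it.

Under your assumptions, expect wedelolactone to give a value below 1 and tetrandrine a value of about 1, with vehicle defined as 1. Anti-His captures EED whether or not EZH2 is attached, so competition lowers the EZH2 band while leaving EED recovery and the inputs essentially unchanged. A partial reduction is more likely than zero, and its exact size cannot be calculated without the affinities, free concentrations and exchange rate. For example, a value of 0.4 would mean 60% less EZH2 recovered per unit of EED.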